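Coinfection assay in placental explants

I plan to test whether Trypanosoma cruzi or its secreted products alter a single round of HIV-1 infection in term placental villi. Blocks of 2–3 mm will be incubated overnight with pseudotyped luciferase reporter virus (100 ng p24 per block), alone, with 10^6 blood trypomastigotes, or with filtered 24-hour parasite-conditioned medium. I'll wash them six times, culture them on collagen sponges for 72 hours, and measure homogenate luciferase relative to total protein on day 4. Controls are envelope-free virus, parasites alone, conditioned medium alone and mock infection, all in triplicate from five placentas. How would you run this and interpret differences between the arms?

Our reporter goes through one round, so light reflects entry, reverse transcription, integration and expression together. If the envelope is VSV-G, we bypass HIV's normal receptors and cannot infer anything about their use.

Could tissue damage mimic inhibition? T. cruzi can injure trophoblast, and total protein would not reveal that. A large fall would require substantial loss of the exposed cells, which we should see by histology and hCG or LDH release in parallel blocks. Could parasite protein distort the denominator? A million parasites contribute roughly a few micrograms before washing, against hundreds from a block, so that is minor. Spent medium is also unlikely to dominate an overnight exposure, and we can match it with medium incubated and filtered without parasites, ideally from a sham preparation of uninfected blood.

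We can run this essentially as planned. We use one virus stock, equal volumes and serum, and conditioned medium equivalent to the live parasite dose. We subtract the envelope-free background and express each arm relative to virus alone from the same placenta, giving five paired comparisons. The arms without virus should read like mock.

With healthy tissue, a shift in the same direction with parasites and conditioned medium suggests that soluble products are sufficient. A shift with parasites alone points to contact, invasion or a labile factor, while one with conditioned medium alone suggests a difference in dose or timing. Lower light means less single-round infection or expression, and higher light means more. Measuring integrated viral DNA would separate infection from expression.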